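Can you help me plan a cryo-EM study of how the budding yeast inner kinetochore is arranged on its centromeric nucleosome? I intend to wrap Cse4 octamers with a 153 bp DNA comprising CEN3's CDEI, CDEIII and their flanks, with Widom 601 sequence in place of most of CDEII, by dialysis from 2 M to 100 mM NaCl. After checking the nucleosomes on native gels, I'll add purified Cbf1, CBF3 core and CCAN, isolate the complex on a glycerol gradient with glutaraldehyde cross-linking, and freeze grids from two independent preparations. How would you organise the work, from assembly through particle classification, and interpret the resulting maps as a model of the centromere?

Your reconstitution approach grew up around ordinary nucleosomes, where DNA can often be treated as an interchangeable scaffold and 601 simply holds the octamer still. That relies on the replaced sequence having no job of its own. CDEII does have one: its length, roughly 90% AT content and runs of A and T matter for centromere function. Modest changes impair segregation, and you are replacing most of it with much more GC-rich DNA selected for tight wrapping.

Cbf1 and CBF3 should still recognise CDEI and CDEIII, so you could get a beautiful complex on DNA that works poorly or not at all as a centromere. The substitution could also set the octamer position and degree of unwrapping, which govern where CCAN sits. Native gels and independent preparations would not reveal this. Cross-linking might enrich a rare arrangement too, but that is a smaller concern you can check with an unfixed sample.

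I would first put the exact chimera into an ARS plasmid and measure mitotic retention against native CEN3 and a centromere-free vector. In parallel, assemble both DNAs, keeping the fragile native nucleosome cold and perhaps stabilising it with an antibody fragment. Titrate in Cbf1, CBF3 and CCAN, check composition by SDS-PAGE and mass photometry, then run the gradient, quench and remove glycerol before freezing. Process the preparations separately through 2D classification, ab initio reconstruction and heterogeneous refinement without symmetry. Use focused classification for CCAN copy number, CBF3 occupancy and DNA ends.

I expect the chimera to be severely defective in cells, so interpret its maps as the inner kinetochore on an engineered nucleosome. Local protein interfaces are the likeliest features to transfer. Claim the DNA path, stoichiometry and overall arrangement for the real centromere only where native CEN3 maps or footprinting agree, supported by interface mutations tested in yeast carrying native centromeres.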